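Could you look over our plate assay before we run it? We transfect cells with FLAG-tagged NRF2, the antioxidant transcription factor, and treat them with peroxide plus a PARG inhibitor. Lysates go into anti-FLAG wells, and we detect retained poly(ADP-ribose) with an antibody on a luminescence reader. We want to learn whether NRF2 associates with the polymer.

Your wells can only retain polymer that the cells made. Overexpressing a stress regulator can suppress it, as CHD6 does despite PARG inhibition, so a dark well could mislead you. Whether NRF2 does this needs checking. First compare total poly(ADP-ribose) in NRF2 and tag-only transfectants, with and without peroxide, keeping PARG inhibited.

If induction collapses, incubate unstressed extracts with biotinylated polymer on streptavidin beads, wash, and blot the eluates for FLAG. Include biotin-only beads, a tag control and tagged CHD4 as a known binder. Specific capture supports association, although it may be indirect.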